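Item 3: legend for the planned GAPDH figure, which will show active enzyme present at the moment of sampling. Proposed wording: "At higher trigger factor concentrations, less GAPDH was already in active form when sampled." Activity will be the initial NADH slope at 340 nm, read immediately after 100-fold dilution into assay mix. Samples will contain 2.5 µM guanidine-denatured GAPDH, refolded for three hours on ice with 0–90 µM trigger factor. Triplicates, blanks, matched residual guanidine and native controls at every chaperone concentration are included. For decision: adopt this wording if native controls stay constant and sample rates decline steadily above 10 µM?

A hundredfold dilution takes GAPDH from 2.5 µM to 25 nM and the highest trigger factor concentration from 90 to 0.9 µM. Trigger factor binds its clients reversibly, with affinities around the micromolar range, so some held GAPDH will be released in the cuvette. That matters to the wording if it can become active quickly enough to be counted as already active.

An initial slope takes seconds to tens of seconds. Released subunits must finish folding and assemble into tetramers, which I would expect to take many minutes or longer at 25 nM, where association is much slower than in the original sample. Their contribution to an immediate reading should be small. It would also tend to add the most activity where the most protein had been held, making the decline shallower, so it is a poor explanation for the decline itself.

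Could something instead suppress enzyme that was active when sampled? Carried-over trigger factor still exceeds GAPDH by up to 36-fold, but the native controls face the same excess. If their rates stay constant, inhibition, optical interference and effects of the chaperone's buffer are accounted for. Those controls also undergo the same dilution, which argues against a chaperone-dependent loss of finished tetramers. Guanidine is matched and then diluted a hundredfold, so it cannot produce the trend.

The concentration dependence is sensible too. At 10 µM there are four chaperones per GAPDH, and further excess would increasingly favor recapture of folding intermediates over assembly. Three hours on ice may not bring refolding to completion, but the sentence makes no claim about final yield. It remains true whether the missing enzyme is delayed, reversibly held or permanently lost, so I see no need to distinguish those fates for this legend.

If the native controls stay flat and the sample rates fall steadily above 10 µM, I would adopt the wording as proposed.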